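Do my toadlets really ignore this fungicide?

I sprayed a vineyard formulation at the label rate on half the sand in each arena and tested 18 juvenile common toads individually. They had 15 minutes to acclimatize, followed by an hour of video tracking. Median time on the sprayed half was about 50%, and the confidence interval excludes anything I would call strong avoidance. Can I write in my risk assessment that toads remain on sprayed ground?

Your tracking stopped after one hour, and that is too early to support the claim. Toads can score around half at that stage on a product where they spend only a quarter or less of a full day. Some have not moved yet, and avoidance may depend on where they finally rest. Your interval excludes strong avoidance during that hour only.

For now, write: "No avoidance was detected in the first hour, and the test was too short to establish whether the product is avoided."

Then rerun it for about 24 hours, with infrared in the dark phase. You can give up continuous tracking. Scoring every 15 to 60 minutes typically moves mean occupancy by only about a percentage point, though a marginal effect may lose significance.

Leave out a boundary strip, express each toad's sprayed-side time as a percentage of sprayed plus clean time, and apply a Wilcoxon signed-rank test against 50%. Make sure the toads sampled both sides, and carry on if cumulative occupancy is still changing. Even clear avoidance on sand would not demonstrate protection in a vineyard.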